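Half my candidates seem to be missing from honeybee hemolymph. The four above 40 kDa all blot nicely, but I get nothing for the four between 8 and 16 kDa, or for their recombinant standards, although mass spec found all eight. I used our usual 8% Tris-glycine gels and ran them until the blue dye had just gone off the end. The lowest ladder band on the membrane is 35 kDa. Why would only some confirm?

Your small proteins almost certainly ran off the gel. On 8% Tris-glycine, 8 to 16 kDa proteins travel with the dye front, which explains why your standards and lower ladder bands vanished too.

1. Rerun on a 16% Tris-tricine gel, or 4 to 12% Bis-Tris with MES buffer, stopping with the dye 1 cm from the bottom.
2. Transfer to 0.2 µm PVDF in 20% methanol without SDS, starting at 100 V for 30 minutes in a cold tank. Add a second membrane behind to catch anything passing through.
3. Include a low-range ladder and about 50 ng of each standard, testing these before spending more hemolymph.

If the standards remain faint, fix the membrane in 0.4% paraformaldehyde for 30 minutes before blocking, since small proteins can wash off.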